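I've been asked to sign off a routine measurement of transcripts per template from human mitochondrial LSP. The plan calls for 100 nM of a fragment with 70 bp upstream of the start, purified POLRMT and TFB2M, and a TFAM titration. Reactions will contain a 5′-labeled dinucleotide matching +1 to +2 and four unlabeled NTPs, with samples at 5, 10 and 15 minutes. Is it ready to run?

The obvious worry is too little upstream DNA for TFAM, but LSP needs only about 50 bp and we have 70.

I'm less comfortable that the primer seems to have been picked by convention. A tiny primer can match its site perfectly and still be extended into the wrong things, and label diverted into side products never reaches the band being counted.

Here the transcript opens with three identical bases. The dinucleotide slips when given that repeated nucleotide. It can also take on the +4 nucleotide too early, probably by misaligning, and become a dead-end trimer. We would likely underrate the promoter, though I can't say by how much.

So it isn't ready. I'll replace the dinucleotide with the +1 to +3 trimer, labeled on its 5′ phosphate. I would have guessed that a longer homopolymer slips too, but this one extends cleanly, while the seemingly anchored +2 to +4 trimer primes poorly. Why is unknown. Before the time course, I'll check for no ladder with the repeated nucleotide alone, efficient one-base extension with the +4 nucleotide alone, and full-length run-off with all four.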